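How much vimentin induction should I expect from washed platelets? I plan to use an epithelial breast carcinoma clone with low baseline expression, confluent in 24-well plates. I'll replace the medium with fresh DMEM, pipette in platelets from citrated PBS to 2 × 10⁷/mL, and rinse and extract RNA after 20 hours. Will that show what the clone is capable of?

Sampling too early is the usual concern with vimentin, but 20 hours is long enough. The less obvious issue is the gap between releasing an excitable agent into a new environment and its arrival where it should act. If the environment can excite it during that gap, the measured effect may reflect only what survives the journey.

Your platelets will descend through about 1.8 mM calcium, which probably permits some of them to activate nonspecifically. Nobody can give you a fold change for an untested clone, but expect any error from this to be downward. A modest rise would not establish modest capacity.

Medium calcium can hold back this induction, so compare your planned condition with an EGTA series before judging the clone. Use 1, 1.5, 2, 2.5 and 3.5 mM, added right before the platelets. Sparse evidence puts the benefit near 2 mM, about equal to the calcium, and shows the response nearly disappearing beyond 3 mM. Include buffer-only and 20 ng/mL TGF-β wells throughout. A useful dose should increase platelet-induced vimentin while the baseline, the TGF-β response and cell attachment stay as they were.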